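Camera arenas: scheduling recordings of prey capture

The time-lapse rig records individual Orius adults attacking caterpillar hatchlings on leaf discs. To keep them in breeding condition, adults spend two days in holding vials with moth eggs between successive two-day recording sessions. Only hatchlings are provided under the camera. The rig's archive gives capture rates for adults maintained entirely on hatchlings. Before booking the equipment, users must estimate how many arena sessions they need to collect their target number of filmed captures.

The usual calculation divides the target by the archived rate, slightly discounted, and can leave you with only a third of the captures you need. Archived animals were chronically underfed. Adults fresh from eggs can pass most of a session without hunting inferior prey.

1. Compare laying on the two foods, because a large advantage for eggs predicts few captures.
2. Multiply archived captures per session by 0.3 to allow for bugs waiting out the gap. Five becomes 1.5, so 150 captures require 100 arena sessions instead of thirty.
3. Allow for holding days when setting dates. Each adult is filmed half the time, so its overall yield is 0.3 × 0.5, or 15% of the archived rate.
4. Film several trial cycles beside hatchling-only adults, since 0.3 is a provisional figure from one feeding system. Supply equal surpluses, count survivors and log predator deaths so that rates are comparable.
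5. Include arenas without bugs, so that escapes and natural deaths are not scored as captures.
6. Measure the factor again after lengthening sessions or changing prey, because longer gaps and preferred prey should raise it.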